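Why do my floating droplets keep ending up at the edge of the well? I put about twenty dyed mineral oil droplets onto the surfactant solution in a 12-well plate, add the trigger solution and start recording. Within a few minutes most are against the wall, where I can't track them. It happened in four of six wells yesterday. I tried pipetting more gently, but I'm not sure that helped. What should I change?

Most likely they're climbing the meniscus. The solution curves upward at the wall, and buoyant oil drifts to the highest point, however gently you pipette.

Fill the well to the brim so that the surface pins at the rim and is flat or very slightly domed, counting the trigger in the final volume. That takes roughly 6 to 7 mL, but find the exact amount in a spare well by watching the reflection of a ceiling light straighten. Keep the rim dry and the plate level. Too much dome will gather droplets in the centre, which could be mistaken for attraction.

The other likely cause is the trigger spreading across the surface and sweeping them outward. To tell the two apart, record one well without trigger. Slow drift over minutes points to the meniscus, whereas a rush just after addition points to the trigger. In that case, add it slowly below the surface from a fixed position, or premix it if the timing allows. If they all collect on one side, look for a draught.

If brim filling is awkward or changes your chemistry, use a 60 to 90 mm dish, which has a much larger flat area. Droplets that propel themselves will still reach the wall occasionally, so start recording before triggering and end each track a few millimetres from the edge.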